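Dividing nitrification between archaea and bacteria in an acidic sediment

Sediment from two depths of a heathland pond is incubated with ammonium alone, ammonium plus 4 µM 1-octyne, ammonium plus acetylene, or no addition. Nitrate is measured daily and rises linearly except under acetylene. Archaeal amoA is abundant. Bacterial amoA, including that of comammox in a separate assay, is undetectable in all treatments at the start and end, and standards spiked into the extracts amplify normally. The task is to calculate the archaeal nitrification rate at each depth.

Such data arise because ammonia oxidizers supply nitrite, which is then converted to nitrate. Acetylene stops ammonia oxidation in both archaea and bacteria, whereas a low dose of octyne is intended to stop only the bacteria. Nitrate that accumulates under octyne is therefore usually credited to archaea.

That reading fails when a sediment contains ammonia-oxidizing bacteria that remain partly active under octyne. Without growth, and with archaea unaffected, the ratio of the octyne rate to the uninhibited rate is R = a + f(1 − a), where a is the archaeal share and f is the fraction of bacterial activity remaining. The second term inflates the apparent archaeal share, and rising bacterial amoA under octyne is its warning sign.

In this pond, however, bacterial amoA is undetectable even after incubation with ammonium and no inhibitor. The separate assay covers comammox, which standard primers miss, and the spiked standards show that the extracts do not suppress PCR. There is no appreciable bacterial population to escape inhibition, so the ordinary calculation applies.

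1. Regress nitrate against time for each bottle and express the slope per gram of dry sediment. Use nitrate because ammonium released by sediment masks some ammonium consumption.

2. At each depth, subtract the mean acetylene slope from the other slopes to remove any background change.

3. Take the corrected rate with ammonium alone as total nitrification, and the corrected octyne rate as archaeal nitrification.

4. Divide the archaeal rate by the total to obtain the share, and subtract it from the total to obtain the bacterial rate. Expect values near one and zero, respectively.

5. Compare the ammonium-only and unamended bottles to see how much the addition stimulated activity.

Report the archaeal rate for each depth with its uncertainty from the replicates, alongside the qPCR detection limits. No model of residual bacterial activity is needed.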